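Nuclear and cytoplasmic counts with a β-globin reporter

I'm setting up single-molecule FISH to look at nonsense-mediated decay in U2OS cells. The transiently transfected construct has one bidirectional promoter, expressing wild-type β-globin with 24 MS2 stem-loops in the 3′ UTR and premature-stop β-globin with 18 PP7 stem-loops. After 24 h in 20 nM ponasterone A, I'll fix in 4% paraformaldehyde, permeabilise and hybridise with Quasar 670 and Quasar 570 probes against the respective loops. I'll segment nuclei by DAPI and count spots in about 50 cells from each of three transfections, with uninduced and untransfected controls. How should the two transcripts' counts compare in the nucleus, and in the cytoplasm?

Nonsense-mediated decay requires translation, so it acts during or after export. Assuming the usual intron-containing β-globin reporter, the premature stop should leave transcription and nuclear abundance largely unchanged while shortening cytoplasmic lifetime.

Unequal output from the promoter's two sides could imitate decay. However, both transcripts share a plasmid and inducer response, which controls for copy number and induction within each cell. Any remaining bias would need to be severalfold to explain the expected loss, and it would show in the nuclear counts too.

The tags and dyes could also differ in detection efficiency. Eighteen versus 24 loops changes brightness modestly, but both arrays bind many probes, and counting spots is insensitive to brightness once they clear the threshold. A detection bias would affect both compartments broadly alike, so comparing the cytoplasmic ratio with the nuclear ratio largely removes it. Bright transcription sites and cells too crowded to resolve single spots should be excluded.

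Nuclear counts should therefore be roughly equal, while premature-stop transcripts should be clearly fewer in the cytoplasm, at a rough estimate a fifth to a half of wild type. Cells will vary, with some showing considerable escape, and a slight nuclear deficit could arise from cytoplasmic spots overlying the DAPI mask or decay at export. The useful measure is each cell's mutant-to-wild-type ratio in the cytoplasm divided by that in the nucleus. Its recovery towards one after UPF1 depletion would confirm the mechanism.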